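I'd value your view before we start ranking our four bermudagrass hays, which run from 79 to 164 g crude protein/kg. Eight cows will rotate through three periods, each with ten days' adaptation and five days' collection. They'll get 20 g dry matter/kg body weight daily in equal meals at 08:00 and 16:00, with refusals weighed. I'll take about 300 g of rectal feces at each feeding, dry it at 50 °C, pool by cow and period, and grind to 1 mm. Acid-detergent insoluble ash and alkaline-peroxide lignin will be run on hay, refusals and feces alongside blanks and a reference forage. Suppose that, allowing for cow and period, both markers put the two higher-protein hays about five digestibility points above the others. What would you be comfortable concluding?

Sampling only at 08:00 and 16:00 could miss a daily cycle in fecal marker concentration, so the required error is worth estimating. Digestibility is one minus the ratio of consumed to fecal marker concentration. Moving from roughly 55% to 60% requires about 12% more fecal marker relative to the diet, and that bias would have to fall selectively on two hays. A 500 kg cow would eat about 10 kg daily, with both markers distributed throughout the hay and retained for roughly two to three days. Mixing over that time smooths meals 8 and 16 hours apart, probably leaving fluctuations of a few percent, largely shared across diets.

Carryover is smaller still. At a rough passage rate of 2–3% per hour, ten days leaves under 1% of the previous hay in the rumen.

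Marker recovery could also differ among hays, through soil contamination for ash or partial degradation for lignin. These errors can shift absolute values, but their causes are different, so they are unlikely to produce the same five-point gap.

It is reasonable to conclude that the two higher-protein hays have about five points greater apparent dry matter digestibility at this feeding level. That does not establish the order within each pair, or that protein causes the difference, since maturity and fiber usually vary with it.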